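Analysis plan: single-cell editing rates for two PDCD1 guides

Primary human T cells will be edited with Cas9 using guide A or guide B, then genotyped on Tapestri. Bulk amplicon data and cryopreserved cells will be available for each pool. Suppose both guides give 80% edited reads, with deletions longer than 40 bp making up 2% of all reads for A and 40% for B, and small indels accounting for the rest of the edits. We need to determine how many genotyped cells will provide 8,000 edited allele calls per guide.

The two arms will be sized separately, because equal bulk rates need not give equal single-cell rates. At one PDCD1 site in primary human T cells where long deletions are frequent, Tapestri reports substantially less editing than bulk, by up to around 25 percentage points. Deletions above about 40 bp are scarcer in its output, although that length is not a measured detection limit. The effect is not established for every PDCD1 guide, but guide B's profile calls for a comparison before the main run.

The number of genotyped cells will be calculated as 8,000 / (2 × p), where p is the planning fraction of edited alleles. Guide A produces few long deletions, so its bulk value of 0.80 will be used, giving 5,000 cells. Guide B will provisionally use the fraction of all bulk reads with small indels, 0.40, giving 10,000 cells. This value is uncalibrated and may be generous in cells, as it assumes that all long deletions go uncalled.

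The guide B pool will then be sampled in replicate for bulk sequencing and a Tapestri pilot. We will tabulate indel lengths for each assay, express each length class as a fraction of all alleles, and compare the resulting histograms. The target will count as affected if the single-cell shortfall is confined to long deletions and is greater than replicate scatter. Results for guide A will not substitute for this check.

If B is affected, its lower single-cell rate will not by itself be interpreted as weaker editing, and its calls of one or two edited copies will be flagged as open to distortion. Additional cells will serve only to raise the number of edited calls. Should counting long deletions become necessary, we will try a redesigned amplicon and evaluate it by repeating the comparison.

The final run for guide B will use p = 0.80 if the histograms match, and the pilot's single-cell rate if the target is affected.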